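How can a careful rule give a biased count? Microbiologists tracking Listeria in factories may require DNA fragment patterns from two enzymes. Certain long-resident strains never give the second, possibly because methylation blocks cutting, so the rule understates persistence.

Drug modellers may keep only those receptor models that reproduce a ligand's crystal position. This can eliminate the best screening model, whose unconventional pocket possibly accommodates other compounds better. Each rule demands something that some true cases lack.

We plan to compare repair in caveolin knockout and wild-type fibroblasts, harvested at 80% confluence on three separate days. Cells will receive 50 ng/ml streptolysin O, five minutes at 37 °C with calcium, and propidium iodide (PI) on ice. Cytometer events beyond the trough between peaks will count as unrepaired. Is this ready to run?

Here the demand is bright staining, and incompletely resealed cells lack it, just as the strains lack a pattern and the models a pose. They would be scored as repaired, shrinking any difference between genotypes. The mild dose and long recovery could shrink it further.

Revise the plan first. Use a 50–300 ng/ml series and one to two minutes of repair, retaining five minutes as a comparison. Move the gate to the upper edge of each genotype's no-toxin population, keep it fixed, and confirm similar wounding without calcium. Since the effect is not seen consistently across laboratories, overlay your histograms to check whether the knockout has a right-shifted dim peak or intermediate cells.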